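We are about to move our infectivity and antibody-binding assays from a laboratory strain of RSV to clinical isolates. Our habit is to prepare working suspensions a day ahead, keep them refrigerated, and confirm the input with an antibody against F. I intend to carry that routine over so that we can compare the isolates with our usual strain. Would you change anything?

Yes, prepare the suspensions on the day of use. Laboratory strains lose little infectivity in the cold, but many clinical isolates lose it to varying degrees. In a sensitive one, a day at 4 °C costs essentially all infectivity and more than half of the prefusion F signal. Total F does not move, so an input check that recognizes both conformations would pass the damaged virus.

Where advance preparation is unavoidable, work out the hold for each isolate, since some are stable and prefusion loss is established only for one subgroup B isolate.

1. Leave aliquots in your own buffer at 4 °C and 20 °C for the planned interval.
2. Titrate both alongside untreated virus.
3. Blot all three separately with prefusion-specific AM22 and with palivizumab. Express AM22/(AM22 + palivizumab) relative to the untreated value.

Expect a sensitive isolate to keep much more infectivity at 20 °C, and hold it there. Reserve the fridge for isolates that stay near baseline in it, and book same-day preparation for your first comparison.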